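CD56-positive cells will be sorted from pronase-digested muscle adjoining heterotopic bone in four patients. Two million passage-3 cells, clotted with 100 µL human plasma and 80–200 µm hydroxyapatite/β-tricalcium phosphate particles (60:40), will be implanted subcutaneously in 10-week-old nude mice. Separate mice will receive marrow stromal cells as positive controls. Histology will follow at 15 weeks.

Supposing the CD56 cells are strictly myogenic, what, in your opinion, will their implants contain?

Consider what one of these cells goes through. Pronase strips its attachments and some surface proteins, which may reduce sorting yield, but it rebuilds them in culture and should still be a competent myoblast at passage 3. It is then detached, held in a clot and placed under the skin, where it waits days for vessels. Many of its neighbours die. If it survives, it finds mineral but no damaged fibres to join and no motor innervation. Being strictly myogenic, it can remain mononuclear or fuse into a thin myotube that tends to atrophy.

Could arriving mouse cells make bone instead? Some calcium phosphate ceramics are osteoinductive, but mainly within muscle and in larger animals. Under mouse skin, particles and plasma without osteogenic cells generally attract fibrous tissue, so host bone is unlikely even at 15 weeks.

A stromal progenitor carried through the sort would find the ceramic more congenial, especially coming from beside heterotopic bone. However, it would have to expand into a substantial fraction of the inoculum. That could happen in an occasional culture, but is not the expectation after a clean sort, and checking CD56 and desmin at implantation would reveal it.

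I expect residual particles in vascularised fibrous tissue, with macrophages, foreign-body giant cells and perhaps a few human myogenic cells or small myotubes, but essentially no bone or haematopoietic marrow. Your marrow stromal controls should form bone on the particles, often with marrow.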